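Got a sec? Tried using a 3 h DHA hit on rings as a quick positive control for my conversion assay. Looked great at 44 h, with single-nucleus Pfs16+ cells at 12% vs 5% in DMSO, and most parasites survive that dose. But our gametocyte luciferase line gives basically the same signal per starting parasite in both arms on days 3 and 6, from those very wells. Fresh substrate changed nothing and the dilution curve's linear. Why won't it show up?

Most likely there are no extra gametocytes, and the luciferase is right. DHA on rings can raise the Pfs16-positive fraction within that cycle, possibly by switching on some gametocyte genes without sexual development. It also delays rings, so at 44 h surviving asexuals can still have one nucleus and pass your gate. If the DMSO arm has started reinvading, new rings also dilute its percentage. Less likely, extra sexual cells form but die before day 3. For now, call your 12% Pfs16 positivity rather than conversion.

Check your existing images for small, dim, pigment-poor positives after DHA and new rings in DMSO, then recount positives per red cell. Next time, add heparin at 20 U/mL before egress, stain at 44, 72 and 96 h, and count unmistakable stage II/III gametocytes on day 4 Giemsa smears, relative to each arm's day 1 parasitaemia. An excess that disappears as late schizonts appear suggests delayed asexuals. Positives that turn pyknotic suggest death. Only suspect the reporter if you find more healthy gametocytes without more light.

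For a positive control, use serum-free minimal fatty acid medium with and without 2 mM choline, from about 24 h post-invasion. Allow reinvasion, then add heparin and score the progeny. If you need DHA, try a 3 h pulse of about 5 to 10 nM on trophozoites with choline present, since ring exposure can lower conversion. Read the next cycle, where Pfs16 is a reasonable readout.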